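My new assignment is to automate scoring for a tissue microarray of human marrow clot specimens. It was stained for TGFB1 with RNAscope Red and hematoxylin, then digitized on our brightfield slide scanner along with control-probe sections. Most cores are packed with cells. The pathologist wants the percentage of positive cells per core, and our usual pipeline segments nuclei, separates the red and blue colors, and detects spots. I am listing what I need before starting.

Before tuning any software, I should ask whether the dots are visible in these files. A scanner uses transmitted light just as a bench microscope does, so dense blue nuclei can bury faint red spots. Color separation cannot restore contrast that was never captured. I would probably get reproducible percentages that favor large, strong expressers and run too low.

What I need most is a second scan of the same glass in the TRITC/Cy3 channel, where the red reaction product fluoresces. I'll register the two scans, keep brightfield for segmentation, and move spot detection to fluorescence. The negative-probe section gets identical settings and supplies cutoffs that under 1% of its cells pass. Clots are full of autofluorescent erythrocytes, so I'll add a green channel and reject spots appearing in both. The pipeline may output "not detected" only for cells below the fluorescence cutoff in cores with a good positive control.

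Evidence for this masking comes from mouse marrow and is only qualitative, so I'll compare both readouts cell by cell to measure our own undercount.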